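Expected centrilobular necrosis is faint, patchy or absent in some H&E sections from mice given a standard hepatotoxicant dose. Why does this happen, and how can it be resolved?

Most often, the affected mice received less toxicant than intended or differed in how they metabolized it. Assuming acetaminophen or CCl4, I'd suspect delivery first when mice within one group differ, and feeding, sex or timing when the whole group is mild.

Intraperitoneal injections can land in gut, fat or under the skin. Acetaminophen also crystallizes as it cools, while CCl4 evaporates and mixes poorly if rushed. Prepare acetaminophen fresh at about 15 mg/mL in warm saline and keep it warm. Dilute CCl4 to 10% in oil, keep it sealed in glass, and have one practiced person dose by weight.

Susceptibility comes next. Glutathione varies with feeding and time of day, and females are relatively resistant to acetaminophen. Typical doses in male C57BL/6 mice are 300 mg/kg acetaminophen after a consistent 12 to 16 hour fast, or 0.5 to 1 mL/kg CCl4, measured as neat compound. Match substrain and dosing hour, and avoid DMSO, which inhibits activation by Cyp2e1. If weak injury follows genotype, stain untreated livers for Cyp2e1, but judge resistance by ALT and necrosis against identically dosed littermates. Mice lacking endothelial Wnt secretion (Wls deletion) can keep a thin positive band yet show no detectable injury after a single CCl4 dose.

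You may also be missing the lesion. Necrosis is clearest at about 12 to 24 hours after acetaminophen and 36 to 48 hours after CCl4, and is largely cleared within a week. Lobes differ, so examine the same two or three from every mouse, fixed as 3 to 4 mm slices for 24 to 48 hours. Weak eosin can hide dead areas, so restain alongside a known positive.

The quickest discriminator is serum ALT at around 24 hours, read against the slides. Values in the thousands with little necrosis point to sampling, staining or harvest timing, and more lobes plus TUNEL should help. Near-normal values point to delivery or resistance. Without serum, look for pericentral macrophage clusters as evidence of cleared injury.

If it persists, pilot three doses with three or four mice each before raising the dose for everyone, and set exclusion criteria in advance.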